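A displaced ant's first sharp turn need not mark the start of search

Trail-following desert harvester ants moved from an L-shaped trail's food end to unfamiliar ground follow the outer leg's homeward bearing, turn roughly onto the inner leg's bearing, and scatter only after a second turn. Cutting paths at the first sharp turn therefore discards a directed segment. Keep recording, and judge retracing by bearing rather than distance: expect the turn about half to three-quarters of the way to the bend.

The switch is triggered by path integration, the ant's running position estimate, and needs neither pheromone nor views of the bend. Ants turn the way the trail bends and may be recalling the next leg, although a fixed-size turn to find the trail could look similar. Missing pheromone is the likely reason the turn comes early, though unfamiliar surroundings may contribute.

This holds for Veromessor pergandei on routes with one right-angle bend and legs of 2–3 m. On three-leg routes, expect ants to aim at the bend nearest the nest and then fail to follow the final leg. That isn't a like-for-like comparison, since leg lengths and bend geometry could matter as much as leg number. The first-turn criterion remains reasonable for straight routes.

Before claiming route memory, or retracing in other species or geometries, displace about 15 nestmates each from a straight route and two routes with clearly different bend angles, using one test site. Headings that track the inner leg support retracing, whereas a fixed turn angle does not.

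This procedure is workable:

1. Measure each leg's inbound bearing, length and width, allowing a bearing tolerance of ±arctan(half-width/length). Overlay the route on the test site, with the capture point at the release point.

2. Record past the second turn. Five minutes suits two short legs, but allow more for longer routes. Split paths at turns exceeding 60° sustained for at least 20 cm, measuring each segment's heading from its own start.

3. Test each segment across ants with a Rayleigh test: Z = nr², where n counts ants and r is mean resultant length. Small samples can hide direction.

4. For directed segments, compare the mean heading's 95% confidence interval with the bearings of each leg, the bend and the release point. Report its width, because wide intervals match easily.

5. To distinguish retracing from direct homing, calculate the bearing from each ant's turning point to the overlaid nest as atan2(eastward offset, northward offset). Compare this with its heading using a paired circular test.

By default, test post-turn headings first. Score a route match as reorientation, and scatter or a return towards release as probable search.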